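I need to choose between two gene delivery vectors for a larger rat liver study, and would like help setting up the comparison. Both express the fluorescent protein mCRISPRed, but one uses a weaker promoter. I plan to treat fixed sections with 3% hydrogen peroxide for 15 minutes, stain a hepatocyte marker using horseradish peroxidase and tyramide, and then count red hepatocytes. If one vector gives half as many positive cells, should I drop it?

A count of fluorescent cells includes only those still above the detection threshold after processing. Purified mCRISPRed in buffer loses about nine tenths of its signal in 3% peroxide, and about half even in 0.3%. Should fixed liver behave similarly, dim cells would vanish first, and the weaker promoter could look like poorer delivery.

Before ranking the vectors, take two spare sections for each and image them. Give one your peroxide block and the other plain buffer for 15 minutes. Wash, then image the same cells at the same settings. Divide the final background-subtracted intensity by the initial one, and count the cells you can still detect.

If peroxide costs no more signal or cells than buffer, confirm that once through the entire stain and proceed. If it costs more, do not assume that diluting it solves the problem. First try omitting it and detecting the marker with a far-red fluorescent secondary antibody. If you need the block, image mCRISPRed beforehand and align the images. Choose your vector from the counts obtained that way.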